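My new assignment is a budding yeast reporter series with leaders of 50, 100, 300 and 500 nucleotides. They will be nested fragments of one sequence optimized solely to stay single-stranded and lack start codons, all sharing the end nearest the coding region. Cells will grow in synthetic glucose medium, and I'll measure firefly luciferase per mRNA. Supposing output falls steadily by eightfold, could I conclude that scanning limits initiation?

That inference treats the added material as blank. Yet it will have survived intense selection, which makes it unusual in ways I never specified. Anything enriched along the way becomes more plentiful as I add more, so a steady trend would arise whether size or content were responsible.

What would be enriched here? Staying single-stranded can favor short cytosine-rich motifs, and some reportedly repress yeast translation. Expected copies are roughly length times the product of the base frequencies, so they would climb about tenfold across my series. My fragments would also differ at the cap. I could be blaming the ribosome's journey for a loss probably caused in part by sequence.

So I couldn't conclude that. Eightfold should actually make me suspicious, since the admittedly narrow benchmark with motifs excluded and the cap end fixed is about twofold. Another leader from the same program wouldn't settle it, because it could share the bias. I'll ask to redesign at the same four lengths, removing the repressive motifs everywhere and keeping the first 45 nucleotides and start context constant. Then I'll confirm low pairing and the transcript starts, and consider a scanning explanation only for the decline that remains.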